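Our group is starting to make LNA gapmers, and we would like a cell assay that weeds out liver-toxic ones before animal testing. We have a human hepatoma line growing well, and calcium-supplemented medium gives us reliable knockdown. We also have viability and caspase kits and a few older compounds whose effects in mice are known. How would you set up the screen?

The usual approach is to add calcium and oligo to normal growth medium, but this can let toxic compounds through. Its glucose allows hepatoma cells to meet their energy needs despite damaged mitochondria, so death and caspase signals may stay faint even with excellent knockdown.

Build your screen on glucose-free DMEM supplemented with 10 mM galactose, 10% FBS and 9 mM CaCl₂. This choice matters most, because cells on galactose need working mitochondria. Keep an otherwise identical glucose condition for comparison.

Run dilution series topping out around 2–3 µM. Try exposures from two to five days, and adopt whichever best distinguishes your known toxic compounds from the tolerated ones while untreated cells stay healthy. For each readout, calculate (treated − blank) / (untreated − blank) within the same medium. Treat a concentration-dependent response in galactose as a warning even if glucose shows nothing, and follow up with propidium iodide for death and JC-1 for depolarization.

The method has had little validation across gapmer sequences, so let your older compounds set the thresholds and show how far to trust it.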